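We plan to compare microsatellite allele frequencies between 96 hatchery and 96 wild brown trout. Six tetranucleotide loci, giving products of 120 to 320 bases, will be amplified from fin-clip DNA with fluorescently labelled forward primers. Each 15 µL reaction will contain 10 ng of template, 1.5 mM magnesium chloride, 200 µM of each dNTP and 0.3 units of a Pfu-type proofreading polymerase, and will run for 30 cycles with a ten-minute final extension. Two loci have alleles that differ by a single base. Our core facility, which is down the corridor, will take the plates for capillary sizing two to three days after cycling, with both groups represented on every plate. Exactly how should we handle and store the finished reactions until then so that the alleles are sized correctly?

Finished reactions usually keep well for a few days in the dark in a refrigerator, but your single-base alleles make it worth asking whether the product ends could change while they wait.

The familiar source of one-base shifts is the extra adenine that Taq adds incompletely. Your Pfu-type enzyme leaves blunt ends, so that does not apply, even with the ten-minute final extension.

The opposite risk is trimming. The enzyme survives cycling, magnesium is still present, and its exonuclease can remove bases from the 3′ end of the labelled strand. While dNTPs remain, however, the polymerase replaces those bases, so what matters is whether you exhaust them.

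You start with 4 × 200 = 800 µM of nucleotides. Even a generous assumed yield of 0.3 µM of your longest product would consume only about 0.3 × 320 × 2 = 192 µM, leaving 800 − 192 = 608 µM. That is ample to favour filling in, and cold slows the enzyme greatly. A well-meant cleanup could actually make matters worse, since a phosphatase treatment would destroy the protective dNTPs while its heat step left the polymerase active.

The remaining concerns are small. The dyes and DNA are stable for days when cold and dark, a good seal prevents evaporation, and a walk down the corridor is too brief to matter. Having both groups on every plate also keeps any difference between two and three days of storage from masquerading as a difference between hatchery and wild fish.

So seal the plates well, spin them briefly, wrap them in foil and keep them at 4°C, undiluted and unpurified in their own reaction mix, until the facility takes them for its normal preparation in formamide and size standard. I expect the alleles, including those one base apart, to size as they would on the day of cycling, and I am confident that this ordinary storage is enough.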